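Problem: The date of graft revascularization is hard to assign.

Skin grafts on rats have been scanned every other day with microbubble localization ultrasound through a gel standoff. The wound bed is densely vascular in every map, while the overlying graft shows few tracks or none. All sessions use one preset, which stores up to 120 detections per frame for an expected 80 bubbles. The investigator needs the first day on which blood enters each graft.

Possible cause: The preset may make perfusion appear late. A detection limit favors bright peaks from the bed and from clutter, and can remove a whole faint layer despite exceeding the expected bubble number.

Test: If frames reach 120, reprocess those sessions with the limit off and no other change. Continuous graft vessels that stand out against the gel indicate a processing loss. This explanation rests on sparse observations in eyes, so confirm it this way in skin.

Remedy: Do not assign dates from the test images, whose false detections could make perfusion appear early. Return to the raw frames, correct motion and remove tissue by singular value decomposition. Use additional high-pass filtering cautiously, because it removes slow flow. Subtract the intensity standard deviation of an avascular region with representative noise. Process flow toward and away from the probe separately, localize with no binding limit, and accept tracks spanning at least 10 consecutive frames.

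Assign dates when the avascular region is almost free of tracks. If a graft remains blank, review filtering, imaging plane and sensitivity before calling it unperfused.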